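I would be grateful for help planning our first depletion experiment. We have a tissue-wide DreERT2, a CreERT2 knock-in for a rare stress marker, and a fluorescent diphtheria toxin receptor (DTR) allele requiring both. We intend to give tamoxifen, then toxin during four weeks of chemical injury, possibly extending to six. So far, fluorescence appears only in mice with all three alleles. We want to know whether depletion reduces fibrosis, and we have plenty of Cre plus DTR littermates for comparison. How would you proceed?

The most important change is to breed littermates carrying the tissue-wide Dre and DTR, without Cre. After tamoxifen, their whole lineage depends on one stop, as it does in your experimental mice. Slight read-through could turn weeks of toxin into a second source of fibrosis. Your Cre plus DTR animals would escape it, making a real benefit look smaller or a neutral depletion look damaging.

1. List the cells that each driver alone leaves behind a single stop. Estimate unintended deaths as population size × fraction recombined × probability of lethal leak. Until leak is measured, worry most about the largest population.

2. If possible, include both single-driver DTR groups and a group with both drivers but no DTR. If you can afford only one, take Dre plus DTR.

3. Put every group on the same tamoxifen, toxin and injury calendar. Leaving out either drug conceals the problem.

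4. Before the main experiment, pilot the full calendar in Dre plus DTR mice without the injuring chemical. Give all of them tamoxifen, and compare toxin with vehicle. Measure cell death, collagen and an injury marker, such as ALT for liver. Your clean fluorescence cannot replace this, since cells can be sensitive with very little receptor.

5. Select the shortest course that depletes the target with little background damage. Revalidate before going to six weeks, and move to another system if background nears the expected benefit.

6. Quantify fibrosis by region as well as in total. Scar outside the usual injury pattern, found only in carriers of both Dre and DTR, points to an artifact.

7. Disclose that this control does not match the Cre knock-in or its recombinase activity.

These precautions rest on limited qualitative evidence, and read-through has not been proved responsible. Brief dosing, similarly sized driver populations or a functionally tight construct could change which control comes first.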